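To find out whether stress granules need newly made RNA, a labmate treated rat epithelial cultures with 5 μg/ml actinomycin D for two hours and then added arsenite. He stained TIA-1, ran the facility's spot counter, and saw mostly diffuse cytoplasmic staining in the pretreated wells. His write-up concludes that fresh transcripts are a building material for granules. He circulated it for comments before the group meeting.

The conclusion does not follow yet, because actinomycin D also moves nuclear RNA-binding proteins, including HuR and TIA-1, into the cytoplasm. There they may keep mRNA released from polysomes soluble. The PKR inhibitor C16 produces the same shift, and an hour's pretreatment at 5 μM can largely abolish granules with no drop in eIF2α phosphorylation. A drug's nominal target is therefore a poor guide to why granules disappear.

The most useful addition is a HuR stain after drug alone and drug plus arsenite. He should divide mean nuclear by mean cytoplasmic intensity in each cell and look for a fall relative to vehicle. He should also rescore granules using endogenous YB-1, since the drug changes the TIA-1 background his counter works against.

Next he should vary dose and pretreatment time, plot granule signal against the HuR ratio, and check that phospho-eIF2α persists. If granules fade as HuR leaves the nucleus, he cannot single out missing transcripts. Nor could he claim that HuR causes the loss, since that link remains a correlation from one cell line.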